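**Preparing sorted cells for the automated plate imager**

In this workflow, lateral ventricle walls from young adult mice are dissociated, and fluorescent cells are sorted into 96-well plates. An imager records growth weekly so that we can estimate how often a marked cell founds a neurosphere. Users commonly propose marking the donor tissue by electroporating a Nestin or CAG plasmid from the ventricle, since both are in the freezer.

1. Use tamoxifen-treated GFAP-CreERT2 reporter donors. Ventricular electroporation mainly reaches the ependymal layer, so sorting its fluorescent cells discards virtually all sphere founders. Changing to a GFAP plasmid or waiting eight weeks does not fix this. Remember that tamoxifen also marks deeper astrocytes, which will enter your sort.

2. Plate an unsorted sample too. It shows whether the tissue can grow spheres and whether any are labeled.

3. Set the imager's minimum sphere size well above ten cells before the run. Electroporated cells, despite yielding some neurons in vivo, form only 5-10-cell clusters that software may score as hits. These appear within a week and have mostly gone by the fourth.

4. Passage positive wells, because regrowth tests self-renewal and the small clusters fail that test.

5. Test any proposed plasmid protocol in about three mice beside three tamoxifen controls, since the supporting evidence is narrow and rare late contributions remain possible. Section parallel animals to exclude failed delivery. If delivery worked but no spheres are labeled, change methods before booking more sorter time.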